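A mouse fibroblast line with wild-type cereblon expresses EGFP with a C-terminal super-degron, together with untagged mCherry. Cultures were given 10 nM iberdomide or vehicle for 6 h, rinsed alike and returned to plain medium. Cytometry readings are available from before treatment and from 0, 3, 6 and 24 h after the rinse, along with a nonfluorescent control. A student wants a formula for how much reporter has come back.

Each green reading is the sum of cellular background and a signal proportional to the amount of reporter. Subtracting the nonfluorescent control therefore isolates the reporter. Because mCherry carries no degron, dividing by it corrects for expression differences. Using geometric means from mCherry-positive cells, this gives R = (EGFP − background)/mCherry. Vehicle cultures show what R would have been without drug, so the fraction of baseline at time t is F(t) = R(treated, t)/R(vehicle, t).

Can a rise in F be read simply as recovery? That reading fails after pulses of 0.1–1 μM, when a gain at 3 h gives way to a loss by 6 h despite repeated rinsing at 2 h. Such experiments call for less drug. These cultures, however, received 10 nM, a dose at which the returning signal persists in mouse cells.

The usual calculation and interpretation therefore stand. Plot F at each collected time and report it as recovery. Expect it to reach roughly 0.7 within 3 h and be similar a day after the rinse. The protocol needs no change.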